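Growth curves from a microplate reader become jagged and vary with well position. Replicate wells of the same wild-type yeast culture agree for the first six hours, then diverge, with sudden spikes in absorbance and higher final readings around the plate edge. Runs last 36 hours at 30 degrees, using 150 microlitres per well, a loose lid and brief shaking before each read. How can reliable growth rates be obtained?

The likeliest causes are evaporation, which explains the high edge readings, and cells settling or clumping, which explains the spikes. Lid condensation can add to both.

- To limit evaporation, fill the outer wells and any gaps between wells with sterile water, use only the inner 60, and raise the volume to 200 microlitres. Tape the lid edges or use a clear, gas-permeable seal.
- To keep cells suspended, shake continuously, or for at least 60 seconds before each read, and average several positions per well.
- To prevent fogging, prewarm the plate and lid, and set the top heater 1 to 2 degrees warmer if possible.

To tell these apart, run one plate under your current settings with medium-only wells scattered among cultures. Spikes in blanks indicate condensation or bubbles, spikes only in cultures indicate clumps, and reduced edge volumes confirm evaporation. If shaking gathers cells into a central pile, try no shaking, since an even layer often reads smoothly.

Start exponential cultures at OD 0.05, read every 10 minutes and randomise replicate positions. Subtract blanks and fit the natural log of OD against time over the straight portion, covering at least two doublings. Wild type should double in roughly 90 minutes in YPD. Your existing first six hours may already give usable rates.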